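A criterion modelled on typical successes rejects atypical ones, and the survivors then seem to vindicate it.

In virtual drug screening, modellers may keep only receptor structures that hold a ligand in its crystallographic pose. This can eliminate the best screening model, possibly because a pocket formed around an odd pose accommodates other active compounds.

In prime editing, designers often seek guides only beside NGG, the DNA motif that Cas9 prefers. The weakly recognised NAG can also serve, so the narrow search may miss a guide that would give cleaner edits. In both cases, the rejects are never tested.

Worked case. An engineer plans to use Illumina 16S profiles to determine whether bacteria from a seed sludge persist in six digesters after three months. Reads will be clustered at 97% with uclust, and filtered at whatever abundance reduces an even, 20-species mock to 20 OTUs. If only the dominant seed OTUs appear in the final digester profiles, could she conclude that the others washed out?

Presence is here defined by a standard with no minor members, so failing the definition need not mean absence. Abundance acts like the required pose or motif, and sparse survivors are the untested rejects. Persistence would tend to be underestimated, and washout would not be established. Unlike candidate guides, however, thousands of OTUs cannot be tested singly, so artefacts must be reduced at source.

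She should not raise the cutoff to fit the mock. After removing OTUs with one or two reads, she should start at 0.005% of total reads and see whether the apparent losses hold at cutoffs on either side, treating trace detections cautiously. A mock still several-fold too rich calls for inspection for chimeras and contamination, and a change of pipeline. Uclust can yield hundreds of spurious OTUs, whereas UPARSE, mothur and denoisers usually yield far fewer.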